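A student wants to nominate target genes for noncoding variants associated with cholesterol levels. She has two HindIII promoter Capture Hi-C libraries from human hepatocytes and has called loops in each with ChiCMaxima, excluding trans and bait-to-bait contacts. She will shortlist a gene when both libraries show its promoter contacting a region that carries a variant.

**1. Most people would first join the lists on bait and other-end fragment. What would that lose?**

It would lose many candidate genes. Libraries sample ligation products sparsely, so one loop often peaks several fragments apart in good replicates. Expect under 10% exact agreement with ChiCMaxima. GOTHiC can approach half, but its calls may overlap active chromatin less often, so higher agreement need not mean better loops.

**2. How should she build the shortlist?**

For every call, she should measure the distance to the nearest call for that bait in the other library. She should choose a tolerance from this distribution, starting at 20 kb, and keep calls supported within it in both libraries. After reporting exact and tolerant agreement with their denominator, she can intersect the supported regions with her variants.

**3. How far can she trust the links?**

They implicate regions, because 20 kb is too coarse to pinpoint enhancers. Results also vary between labs, so she should overlay quantile-normalized, smoothed bait profiles and check that offset calls share a peak.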